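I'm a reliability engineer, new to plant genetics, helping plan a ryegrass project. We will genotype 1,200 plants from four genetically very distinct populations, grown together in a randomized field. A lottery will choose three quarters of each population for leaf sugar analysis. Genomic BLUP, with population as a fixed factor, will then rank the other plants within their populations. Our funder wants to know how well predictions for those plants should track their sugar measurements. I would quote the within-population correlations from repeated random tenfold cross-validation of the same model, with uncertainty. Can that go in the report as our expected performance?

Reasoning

What must the validation imitate? We will train on 900 measured plants and predict 300 others from the same populations and field. A lottery decides which plants are measured. So a plant held out in a random fold should resemble an unmeasured one.

Could population differences inflate the result? They would if I pooled all four groups into one correlation. The model would earn credit just for knowing population means. But the plan calculates correlations within populations, which matches the ranking task and removes that credit.

What about close relatives landing in different folds? They do make prediction easier. Yet the unmeasured plants will have relatives in the training set through the same lottery. That help is legitimate here. It would become a concern for new populations or later generations, and neither is being claimed.

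Could the field mislead us? Randomized positions keep soil patches from lining up systematically with genotype. Is the target the right one? Yes, the funder asks about agreement with sugar measurements. The plain correlation with measured values answers that, with no adjustment for heritability.

Does training size matter? Each fold trains on 810 plants, while the final model uses 900. I expect that to make the estimate slightly conservative.

How should the uncertainty be expressed? Repeats reuse the same plants, so their spread mostly reflects how the folds were drawn. The interval needs to reflect the sampling of plants. If the populations are equal in size, each has only 75 plants to predict. A modest correlation observed in such a group has a standard error of roughly 0.1.

Yes, this can go in the report, and I am confident that the design supports it. Quote the correlation for each population, with its uncertainty, as the expected performance for the remaining plants in this trial.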